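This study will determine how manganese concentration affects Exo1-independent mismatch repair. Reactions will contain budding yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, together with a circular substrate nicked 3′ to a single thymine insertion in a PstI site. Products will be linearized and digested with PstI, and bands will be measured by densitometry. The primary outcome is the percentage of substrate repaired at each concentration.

Every manganese concentration will have a matched blank lacking only polymerase, with Msh2-Msh6 and all nicking components present. We will report 100 × fragments / (fragments + full-length linear DNA) for both tubes, taking their difference as approximate repair. This is necessary because PstI nicks the insertion-free strand of unrepaired DNA, turning nearby manganese-stimulated Mlh1-Pms1 incisions on the other strand into false product.

Values obtained without Msh2-Msh6 will not be subtracted, since they miss these incisions and can include extra strand displacement. Mispair dependence will instead be assessed using mispair-binding-defective Msh2-Msh6(F337A).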